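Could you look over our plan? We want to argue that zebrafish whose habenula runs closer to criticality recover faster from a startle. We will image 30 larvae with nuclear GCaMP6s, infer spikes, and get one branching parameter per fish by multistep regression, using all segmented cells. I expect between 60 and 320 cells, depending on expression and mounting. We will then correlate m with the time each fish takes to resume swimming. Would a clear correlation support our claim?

Estimates of m from habenular calcium imaging go down when fewer neurons are included, despite the estimator's reputation for coping with subsampling. Your ranking of fish could therefore partly reflect cell yield. If yield also tracks something relevant to recovery, such as health, you could get a correlation without any link to criticality.

Before bringing in behaviour, refit m in every larva on many random selections of, say, 30, 45, 60, 120 and 240 cells, as far as its yield allows. Graph the average against cell number, ending with the full set.

Flat curves over your range of yields mean that you can correlate the all-cell values as planned. If they are still climbing, the true values may be higher than your estimates. In that case, I would first try recomputing the correlation with every fish at one shared count, the largest practical, averaging m over draws. Repeat at other counts, noting which fish drop out.

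Equal counts can still leave a bias that varies with true m, so show both versions. With climbing curves, build your argument on the correlation only if it persists at equal counts.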